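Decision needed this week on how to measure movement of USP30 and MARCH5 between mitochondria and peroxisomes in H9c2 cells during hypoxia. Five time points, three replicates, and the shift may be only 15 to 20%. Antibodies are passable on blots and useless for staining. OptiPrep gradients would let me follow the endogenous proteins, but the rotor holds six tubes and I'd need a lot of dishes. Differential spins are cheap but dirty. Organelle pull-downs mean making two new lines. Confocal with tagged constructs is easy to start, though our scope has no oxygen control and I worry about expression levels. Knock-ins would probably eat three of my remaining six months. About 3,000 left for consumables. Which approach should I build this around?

Build it around the organelle pull-downs. They follow endogenous USP30 and MARCH5 with your existing antibodies, handle fifteen samples, and are quick enough to limit reoxygenation. Lentiviral pools should take about a month and, with beads, probably fit your budget. Use 3xHA-EGFP on the OMP25 and PEX26 membrane anchors, keeping expression low and checking localization by confocal.

Start with one 15 cm dish per capture. Scrape into ice-cold, deoxygenated buffer, homogenize, clear at 1,000 g for two minutes and bind to magnetic anti-HA beads for five. Use fluorescent blots, normalize to PMP70 or VDAC, and probe both in every capture, because slight mitochondrial carryover could swamp the peroxisomal signal. Include untagged cells for background and inputs to distinguish redistribution from degradation.

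MARCH5 can detach after lysis while the markers stay put, which could mimic or hide your shift. Continued extraction by p97 may be why, so add its inhibitor NMS-873 to the buffer at 10 µM. Don't pretreat the cells, as that can block real movement. The benefit is unproven, so pilot with and without it, blotting a 100,000 g supernatant for both proteins.

Precision is the main risk. This week, blot replicate dilutions to see whether your antibodies resolve a 20% difference. Moving 15 to 20% of the total into a small peroxisomal pool should be visible, but a 20% change within that pool probably won't be with three replicates. In that case, run three time points with five replicates.

If the pilot captures aren't clean and detectable by week eight, switch to OptiPrep with normoxia and one hypoxic time point in triplicate, which fills your rotor. Keep tagged confocal, on cells fixed immediately, as supporting evidence that avoids lysis, and skip the knock-ins and differential spins.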